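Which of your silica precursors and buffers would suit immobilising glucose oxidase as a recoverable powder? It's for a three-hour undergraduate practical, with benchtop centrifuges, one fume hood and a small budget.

I'd use sodium metasilicate and 0.1 M sodium phosphate at pH 7, plus branched polyethyleneimine (PEI). I don't supply reagents, but standard laboratory grades will do. Silicate is cheap and releases no alcohol, while PEI precipitates it within minutes and helps capture the negatively charged enzyme.

Try these starting amounts per pair, and rehearse once before the class:

1. Beforehand, prepare 0.1 M metasilicate in a plastic bottle and 10 mg/mL PEI adjusted to pH 7. Titrate 3 mL of the silicate to about pH 7 with 1 M HCl and note the volume, which should be roughly 0.6 mL.
2. Have students mix 1 mg of glucose oxidase with 5.5 mL of buffer and 1 mL of PEI.
3. In another tube, mix 3 mL of silicate with the measured acid, then immediately add it to the enzyme. Neutralising first protects the enzyme from the alkali.
4. Leave for 15 minutes, spin at about 3,000 g for 5 minutes, and wash twice, saving the supernatants. Expect roughly 10 to 20 mg of solid when dry.
5. Assay a little suspension and the supernatants at pH 6 with 50 mM glucose, 0.5 mM ABTS and about 1 U/mL peroxidase, reading at 420 nm and diluting as needed. Make the glucose the day before so its anomers equilibrate.
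6. Spin down, wash and assay the particles again to demonstrate reuse.

This should take about two and a half hours. Drying won't fit, so use damp pellets and bring a dried batch to show. Goggles and gloves are needed, as metasilicate is corrosive. If capture is poor in rehearsal, try half and double the PEI.

TEOS is the better choice if you want to teach alkoxide hydrolysis, but have a technician prehydrolyse it in the hood that morning. Keep the PEI, since acidic proteins can give almost no powder with TEOS in plain Tris at pH 7. Using 50 mM glycine at pH 7.4 may let you omit the polymer, but that is uncertain for this enzyme, so check pH drift and pellet activity in rehearsal. I'd avoid TMOS, whose inhalation and eye hazards make it unsuitable for a class sharing one hood.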